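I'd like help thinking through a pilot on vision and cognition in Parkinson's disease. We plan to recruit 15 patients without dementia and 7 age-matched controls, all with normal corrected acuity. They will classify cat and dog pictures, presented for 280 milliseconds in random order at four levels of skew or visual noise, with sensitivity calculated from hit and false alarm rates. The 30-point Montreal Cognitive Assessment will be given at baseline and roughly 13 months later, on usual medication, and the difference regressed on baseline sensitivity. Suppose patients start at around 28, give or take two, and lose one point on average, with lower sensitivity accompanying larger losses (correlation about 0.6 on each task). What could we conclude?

Scores of about 28 sit near the test's ceiling, so the ablest patients could decline without losing points. If they also see best, equal underlying decline could look like selective decline in poor perceivers. However, this would hide only about a point in the minority at the ceiling. Assuming changes have a standard deviation of roughly two points, a correlation of 0.6 implies about a two-point gap between the better and worse visual halves. The ceiling could contribute, but is unlikely to produce all of that.

A one-point loss also lies within ordinary retest variation, so it cannot establish deterioration in an individual. Such noise generally weakens correlations with a separately measured predictor. Regression to the mean is likewise a poor explanation, since poor perceivers who started with unluckily low scores would tend to rebound, opposing the observed pattern.

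The pilot would therefore provide preliminary evidence that poorer sensitivity to distorted pictures predicts a greater fall in cognitive score over 13 months, despite normal acuity. With 15 patients, the correlation has a rough 95% interval of 0.1 to 0.85, so its strength remains uncertain. It justifies a larger, longer study adjusting for baseline cognition and age, but does not yet establish prediction of dementia.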